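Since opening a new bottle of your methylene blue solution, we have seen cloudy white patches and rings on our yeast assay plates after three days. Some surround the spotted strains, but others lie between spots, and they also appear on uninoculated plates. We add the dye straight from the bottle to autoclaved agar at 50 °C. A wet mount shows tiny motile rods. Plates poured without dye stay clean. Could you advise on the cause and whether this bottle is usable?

Please stop using this bottle, as it is very likely contaminated with bacteria. Motile rods, growth on uninoculated plates and clean dye-free plates all point to the dye addition. Methylene blue does not reliably prevent bacterial growth, and many bacteria survive brief exposure to agar at 50 °C.

The less likely source is a pipette, tip or other item used only for that step. To distinguish them, use fresh sterile tips to spread 100 µL of the dye on nutrient agar or LB and on your dye-free assay medium, both neat and diluted tenfold, alongside sterile water controls. Incubate at your assay temperature for three to five days. Growth from the dye alone confirms the bottle as the source.

Please keep it closed and set aside, and send us the lot number, opening date and plate photographs so that we can investigate and discuss a replacement. Check whether the label specifies sterile, since staining solutions often are not. We would not recommend rescuing this bottle, because bacterial products could remain after filtration.

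To continue meanwhile, pass a fresh stock through a 0.2 µm filter into sterile aliquots, or add fresh dye before autoclaving, typically to 0.003%. Incubate a few blank plates from each batch. Autoclave the affected plates and repeat those assays, including any with rings around the spots, as bacteria can both mimic and mask inhibition.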